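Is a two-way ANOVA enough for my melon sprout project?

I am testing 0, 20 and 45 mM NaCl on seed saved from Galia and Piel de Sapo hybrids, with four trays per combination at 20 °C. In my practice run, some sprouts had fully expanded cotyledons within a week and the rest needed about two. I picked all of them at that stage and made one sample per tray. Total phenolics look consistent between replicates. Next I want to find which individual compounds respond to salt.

You need a third factor, which is harvest cohort. Your one-week and two-week sprouts may differ chemically more than your salt levels make them differ, and a compound can respond in just one cohort. Combining them dilutes that response, while salt-induced delays can create a false one. Steady totals are no reassurance, because opposing differences between compounds can cancel.

Pick fully expanded sprouts around day 6 and leave the others until about day 14, allowing salted trays an extra day or two. At the second picking, count and discard overgrown sprouts. Freeze-dry and weigh the pickings separately, aiming for at least 0.1 g each. Take the same organs and note shoot and root lengths.

For every compound and class, fit:

`concentration ~ salt * cohort * cultivar + (1 | tray)`

The tray term is needed because two pickings from one tray are not independent. Test salt within each cohort and cultivar, and report the cohorts' dry mass shares.

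This rests on little evidence, and cultivars can disagree, so inspect both of yours. Any cohort effect could reflect germination speed, exposure time or genotype, which this design cannot untangle.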